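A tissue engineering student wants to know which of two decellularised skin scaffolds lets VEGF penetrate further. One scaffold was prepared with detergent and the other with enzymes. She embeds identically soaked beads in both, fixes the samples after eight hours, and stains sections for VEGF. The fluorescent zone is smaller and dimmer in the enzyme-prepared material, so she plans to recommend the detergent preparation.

Question 1. Why is her recommendation premature?

Answer. A scaffold can change the bead inside it, for instance by speeding release or making the protein less stable. VEGF might have penetrated the enzyme-prepared material well and then faded as its supply ran down. Whether this happens in these scaffolds is unknown until she checks.

Question 2. What should she measure to find out?

Answer. She should fix both materials in parallel at perhaps one, two, four and eight hours. In each sample she should read a thin strip just within the bead's boundary, at a common exposure that avoids saturation, and profile the scaffold separately in 10 µm rings. After subtracting blank-bead backgrounds, she should compare the beads across materials and times before examining any profiles.

Question 3. Suppose the beads match only up to two hours. What can she conclude?

Answer. Differences in profile area and slope up to two hours reflect the scaffolds. Later differences include source depletion, which she should report. Dividing by final bead brightness would not reliably rescue them, because each profile depends on the bead's whole release history.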